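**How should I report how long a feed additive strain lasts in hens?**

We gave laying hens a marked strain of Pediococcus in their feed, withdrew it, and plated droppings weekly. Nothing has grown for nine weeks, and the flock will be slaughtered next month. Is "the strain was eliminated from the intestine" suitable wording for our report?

**Best answer:** So far you can only say that detectable shedding ended. Gut populations can outlast positive droppings by months. Support for this comes from limited work in mice, so check your birds directly.

At slaughter, pair each hen's final dropping with separate contents from her upper small intestine, ileum, ceca and colon. Weigh, homogenize, dilute and plate everything on your usual selective agar, then verify the colonies. Report CFU/g, detection limits and the fraction of hens positive per segment. Any verified growth means the strain was still being carried.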